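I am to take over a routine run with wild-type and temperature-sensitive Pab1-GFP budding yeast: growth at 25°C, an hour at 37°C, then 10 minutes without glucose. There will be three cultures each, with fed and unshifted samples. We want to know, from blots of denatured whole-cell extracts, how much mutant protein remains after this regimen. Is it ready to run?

My reference strain gets a hefty treatment too, and a control with effects of its own can mask a difference. The supposedly inert DNA used alongside an immune blocker does that at high doses, by inhibiting the same response. Here, the hour at 37°C could suppress wild-type stress granules and conceal an assembly defect, which is why granule counts call for a shift of about 10 minutes.

But that error requires granules to be the readout. I am measuring total protein after this particular regimen, and a denatured whole-cell extract includes it whether or not it was in foci. I'll keep the hour, load equal amounts and run the blots as written.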